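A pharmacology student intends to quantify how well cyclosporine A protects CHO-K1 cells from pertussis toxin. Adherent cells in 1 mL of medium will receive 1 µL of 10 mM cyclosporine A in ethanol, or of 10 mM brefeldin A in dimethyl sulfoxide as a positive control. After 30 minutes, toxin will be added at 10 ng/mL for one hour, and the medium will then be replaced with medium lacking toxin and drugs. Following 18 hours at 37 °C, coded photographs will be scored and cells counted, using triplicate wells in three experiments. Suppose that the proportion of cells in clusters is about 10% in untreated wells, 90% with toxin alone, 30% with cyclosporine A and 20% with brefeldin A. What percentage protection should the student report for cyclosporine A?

Each 1 µL addition gives 10 µM drug and 0.1% solvent. Ethanol and dimethyl sulfoxide can alter membranes and growth, but CHO cells generally tolerate this concentration well, and exposure lasts only 90 minutes. To explain the result, ethanol would have to remove most of the toxin response, which is implausible at this dose. A solvent-plus-toxin well would document the point, and scoring a proportion limits the effect of small changes in cell number.

The drugs also have other actions. Cyclosporine A inhibits calcineurin as well as cyclophilins, and brefeldin A disrupts secretion, so either might impair clustering by harming cells. Substantial damage is unlikely after such a short exposure followed by 18 hours of recovery, and it would show in the photographs and counts.

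The medium change removes free toxin and drug, but leaves internalised toxin and some lipophilic cyclosporine A in the cells. Toxin could resume its journey as inhibition fades, reducing the apparent protection. However, clustering of only 20% with the readily reversible brefeldin A indicates that this schedule preserves most of the protective effect.

The calculation therefore needs only the baseline correction. Toxin raises clustering by 80 percentage points, from 10% to 90%, and cyclosporine A prevents 60 of those points. The student should report (90 − 30)/(90 − 10), or about 75% protection against toxin-induced clustering at 10 µM under this schedule. The corresponding figure for brefeldin A is about 88%.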